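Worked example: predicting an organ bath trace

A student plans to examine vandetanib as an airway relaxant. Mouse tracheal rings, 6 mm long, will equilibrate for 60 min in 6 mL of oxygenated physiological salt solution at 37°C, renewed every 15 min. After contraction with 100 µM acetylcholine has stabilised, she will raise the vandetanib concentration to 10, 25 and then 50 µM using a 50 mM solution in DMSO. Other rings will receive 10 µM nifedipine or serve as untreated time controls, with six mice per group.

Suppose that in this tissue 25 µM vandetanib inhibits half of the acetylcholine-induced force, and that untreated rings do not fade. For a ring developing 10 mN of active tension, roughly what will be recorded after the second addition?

An isometric transducer records the ring's resting tension plus the active force generated by its smooth muscle. Acetylcholine raises the trace to a plateau, and relaxation is measured as a fraction of that rise. With cumulative dosing, each response reflects the total concentration in the bath, which is 25 µM after the second addition.

The stock also brings in DMSO, which can relax smooth muscle at high enough concentrations, and the untreated rings receive none. Is there enough here to add to the fall? Reaching 25 µM from 50 mM is a 2,000-fold dilution, requiring 3 µL in 6 mL, delivered as 1.2 µL and then 1.8 µL. That is 0.05% DMSO, and even the final dose brings it to only 0.1%. Appreciable solvent relaxation generally needs concentrations of roughly 1% or more, so its contribution in a strongly contracted ring will be negligible.

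Because the contraction does not fade with time, the original 10 mN remains the correct reference. The active tension left is therefore 10 mN × (1 − 0.5) = 5 mN.

The trace should fall part of the way after the 10 µM addition, then decline further after the second and settle at **about 5 mN above the resting baseline**, a relaxation of 50%. If the recorder was not zeroed after equilibration, it will display that 5 mN plus the resting preload.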